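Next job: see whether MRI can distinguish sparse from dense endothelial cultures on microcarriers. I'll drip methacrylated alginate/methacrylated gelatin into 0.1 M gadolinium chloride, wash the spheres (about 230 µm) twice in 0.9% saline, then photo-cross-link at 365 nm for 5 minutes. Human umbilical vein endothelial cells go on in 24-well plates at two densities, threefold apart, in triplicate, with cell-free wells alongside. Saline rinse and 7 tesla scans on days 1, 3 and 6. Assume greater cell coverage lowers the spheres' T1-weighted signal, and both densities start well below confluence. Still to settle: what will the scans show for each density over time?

Both seeded groups should darken from day 1 to day 6, with the dense cultures darker than the sparse ones and the cell-free spheres brightest. The densities should separate best around days 1–3, and the gap may narrow by day 6 if the dense cultures fill their surfaces.

The gelatin supports attachment, and both cultures have room to grow. With a doubling time of roughly one to two days, a threefold seeding difference puts the sparse culture about two to three days behind. Its day 3 signal might therefore approach the dense culture's day 1 signal.

Could escaping gadolinium stop that growth? It would need to reach a sustained toxic concentration in solution. The washes remove most unbound salt before cells are added, and the remainder is held tightly by alginate. A thousand spheres occupy only about 6 µL, so gradual leakage is diluted roughly a hundredfold in a typical well. Phosphate and serum proteins in the medium then capture released ions, keeping free gadolinium very low, and rinses and medium changes limit accumulation. Growth arrest sufficient to erase or reverse the pattern is unlikely.

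I'll keep sphere numbers and scan settings constant and express each signal relative to the same day's cell-free wells, which accounts for background changes in the label. The expected brightness order is cell-free, then sparse, then dense, with sparse catching up as coverage levels off.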